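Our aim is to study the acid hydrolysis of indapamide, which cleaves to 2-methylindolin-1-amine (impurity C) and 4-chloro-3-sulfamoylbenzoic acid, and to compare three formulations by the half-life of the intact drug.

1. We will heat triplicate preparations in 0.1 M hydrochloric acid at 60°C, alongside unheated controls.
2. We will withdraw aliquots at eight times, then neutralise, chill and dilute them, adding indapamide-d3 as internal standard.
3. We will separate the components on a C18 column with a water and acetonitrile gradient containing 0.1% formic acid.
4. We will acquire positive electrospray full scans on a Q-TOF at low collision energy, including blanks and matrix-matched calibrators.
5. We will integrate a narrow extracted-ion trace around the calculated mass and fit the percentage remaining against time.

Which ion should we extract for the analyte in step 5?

The half-life depends on following a signal that disappears when the drug is cleaved. Indapamide is C16H16ClN3O3S, which puts its protonated molecule at m/z 366.0674. It also fragments readily to m/z 132.081, and that peak may be strong even at low collision energy. However, the fragment contains only the methylindoline portion, and protonated impurity C, at 149.107, can give the same ion by losing ammonia. Any chromatographic overlap would then count product as surviving drug and lengthen the apparent half-life. Neither cleavage product is heavy enough to give the protonated parent.

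I next want to know whether anything else could fall near 366.067. Heating may oxidise some drug to its indole analogue, which appears at 364.052 and has a chlorine-37 peak at 366.049. That is about 50 ppm away, so a narrow window on a Q-TOF should exclude it, and I would expect the C18 column to separate the compounds as well.

The internal standard raises a similar question. Indapamide-d3 appears at 369.086, while unlabelled drug carrying one chlorine-37 and one carbon-13 appears near 369.068. At unit resolution, this would inflate the standard's signal most at early times and distort the decay. Here the gap is again about 50 ppm, so I expect little interference at ordinary Q-TOF resolving power, and the calibrators would reveal appreciable curvature.

The signal could also fall without any loss of drug. Neutralising the acid makes salt, which can suppress ionisation or, with sodium present, divert drug into the adduct at 388.049. The three formulations may suppress it differently too. But most salt should elute early, and the deuterated standard should experience nearly the same suppression, adduct formation and source fragmentation as the analyte. Together with the matrix-matched calibrators, that makes a false difference between formulations unlikely.

I am confident the outline is sound as written. Extract protonated intact indapamide, [M+H]+, at m/z 366.0674 with a window of about ±10 ppm, and calculate the percentage remaining from its calibrated area ratio to indapamide-d3 at m/z 369.0862.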